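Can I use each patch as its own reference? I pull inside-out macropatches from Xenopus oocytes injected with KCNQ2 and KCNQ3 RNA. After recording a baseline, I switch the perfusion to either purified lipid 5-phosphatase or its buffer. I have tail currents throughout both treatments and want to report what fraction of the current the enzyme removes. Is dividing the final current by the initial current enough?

Recordings like yours come from exposing the inner face of an excised membrane to an enzyme that removes PIP2. As the lipid falls, channels that need it close. The initial current is a fair reference provided that the enzyme has not already acted.

That condition can fail when cells express a recruitable phosphatase such as Pseudojanin. It is active during the days before rapamycin is added and can leave a sensitive channel almost silent. Reports vary, so people using that system should test their uninduced current densities against a dead-enzyme control.

Your enzyme arrives through the perfusion line after the baseline has been recorded. It had no earlier access to the membrane, so your ratio is the right measurement. Proceed as follows.

1. Subtract leak and measure tail amplitude with the same voltage protocol throughout. Exclude patches with failed seals, using one rule for both treatments.
2. Average the last few sweeps before the solution switch to obtain the initial current.
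3. Average the same number of sweeps at a fixed time after the switch to obtain the final current.
4. Calculate R = final current / initial current for each patch. This cancels differences in channel number between patches.
5. Repeat for buffer patches at matching times after excision. This comparison matters most, because excised patches lose PIP2 and run down even without added enzyme.
6. Calculate the fraction removed beyond rundown as 1 − (mean enzyme R / mean buffer R).
7. Plot every patch, give a confidence interval, and state how many oocytes and batches contributed.

You can report the result as the enzyme's acute effect at that concentration and exposure time. No separate comparison of starting current densities is needed.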